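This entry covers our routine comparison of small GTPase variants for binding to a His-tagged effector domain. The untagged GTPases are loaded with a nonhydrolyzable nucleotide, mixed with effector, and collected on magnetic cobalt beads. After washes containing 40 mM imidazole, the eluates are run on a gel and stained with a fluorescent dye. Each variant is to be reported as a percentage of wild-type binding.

The amount of His-tagged protein that survives imidazole washing can increase when a partner binds it. Dividing GTPase by recovered effector can therefore erase part of a variant's defect.

1. Fix effector input, bead volume, washes and fraction loaded, because these make lanes comparable.
2. Include effector alone to establish baseline retention, and each GTPase alone at every dose to measure sticking.
3. Convert bands to pmol with same-gel standards for each protein, since proteins stain differently.
4. Subtract the GTPase-only background, so that only effector-dependent recovery counts.
5. Report 100 × corrected variant / corrected wild type at matched doses. This keeps effector recovery out of the denominator.
6. Plot effector recovery separately across independent repeats, because we cannot predict which pairs are affected. Use it as a loading control only if it matches the effector-only baseline within scatter. If it follows dose or variant, rely on replication to handle tube-to-tube variation.
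7. Verify defects with a different capture method, because these percentages reflect retention as well as binding and are not affinities.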